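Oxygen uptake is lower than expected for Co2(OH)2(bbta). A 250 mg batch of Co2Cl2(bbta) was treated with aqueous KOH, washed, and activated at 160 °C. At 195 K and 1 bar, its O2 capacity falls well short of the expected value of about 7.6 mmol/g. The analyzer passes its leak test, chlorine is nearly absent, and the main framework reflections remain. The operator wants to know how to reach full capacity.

Suspect Co(OH)2, which can form during KOH treatment and adds weight while adsorbing little gas. Start again with desolvated Co2Cl2(bbta) and use a weak base in large excess. For 250 mg, use 250 mL of 1 M aqueous ammonia at room temperature for 24 hours. Perform three such soaks, filtering and replacing the liquid between them, then wash and activate. This removes chloride while keeping hydroxide dilute. Not every laboratory sees the same behavior, so confirm the diagnosis by examining the old and new powders for Co(OH)2 peaks and comparing their uptake.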